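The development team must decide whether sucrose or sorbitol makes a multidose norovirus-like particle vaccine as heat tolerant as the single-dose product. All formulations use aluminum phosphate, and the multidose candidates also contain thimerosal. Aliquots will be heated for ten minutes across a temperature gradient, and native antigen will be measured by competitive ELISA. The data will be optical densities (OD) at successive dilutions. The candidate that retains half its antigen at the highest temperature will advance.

Each OD reflects both leftover antibody and any soluble ingredient that accompanies it into the coated well. Thimerosal is not removed by spinning, and it can lower the curve's top and modify its slope, presumably by affecting the coating or antibody. Because lower readings imply more antigen, borrowing the single-dose curve could make an inadequate stabilizer appear sufficient. Every formulation will therefore have its own unheated 4 °C control, matched for antigen, adjuvant, buffer, stabilizer and preservative.

1. We will set coating and antibody levels by checkerboard titration and cover the full response with approximately 1.5- to 2.2-fold dilutions.
2. We will examine freely fitted, unheated curves with and without each additive. Formulations may share a standard only where these coincide.
3. Controls and heated aliquots will be blocked 1:1 for one hour in casein containing 0.05% Tween-20, diluted in parallel, and rotated with antibody overnight at 4 °C. Supernatants will be plated after three minutes at 1,600 × g.
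4. Each control will be described by OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), in which x is nominal antigen concentration. Its plateaus and slope will be imposed solely on heated aliquots of the same formulation.
5. Percent retention will be 100 × control EC50/heated EC50. We will interpolate the temperature giving 50% retention and compare each candidate with the single-dose product.
6. Comparisons will stay within a run, since this temperature can drift by a few degrees from day to day.

Acceptance requires heated curves that follow their control's shape, recovery of known dilutions between 80% and 120%, and relative standard deviations of at most 20% in every formulation. We will determine quantification limits, expecting difficulty below roughly a quarter of nominal concentration. Antigen-free placebos will test interference, and the single-dose arm will be retained because matched controls conceal immediate preservative damage.

Experience with this approach is limited to other antigens and brief heating, so these checks must pass before selection. The chosen candidate will still need storage testing.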